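A test run at a single setting rewards the candidates that happen to work best near it. Consider an antibody tested against the human and mouse versions of BAK, a protein that triggers cell death. After incubation on ice, it appears to block only the human one. Binding to mouse BAK is slower, possibly because its site is partly covered, and a warm incubation reveals inhibition.

Or consider soil bacteria, which release molecules that capture iron. Strains differ in the food that supports this best, so growing them all on succinate can make a strong producer look feeble. Each time, a mismatch with the test gets mistaken for a property of the candidate.

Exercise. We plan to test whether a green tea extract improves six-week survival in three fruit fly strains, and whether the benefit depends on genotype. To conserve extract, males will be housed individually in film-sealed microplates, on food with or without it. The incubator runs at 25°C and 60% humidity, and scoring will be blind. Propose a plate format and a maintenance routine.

Solution. Three genotypes will share a routine that may not suit them equally. They match the BAK versions or the bacterial strains, while time in one plate matches the incubation temperature or the medium. If housing kills one strain before it grows old, a real late-life benefit could be hidden, and we would wrongly call that genotype unresponsive.

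The nature of the hazard cannot be deduced from these examples. Sealed wells appear to endanger flies mainly through condensed water, rather than dried food. Some strains withstand weekly changes, while others survive better with changes every 2–3 days. Larger wells offer no rescue and may harm older flies.

Choose 96-well plates with about 170 µL of food per well, and let it cool and surface-dry before sealing. Cut a cross over each well, and aspirate every fly, treated or control, to the same position in a fresh plate three times a week. Record droplets and wet bodies by strain and diet. If the work is too much, run fewer plates and keep the interval.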